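A standard research tool can bring along effects unrelated to its job. The yeast plasmid pESC-LEU carries an overlooked transfer RNA gene that reportedly hinders incorporation of a cross-linking amino acid, possibly by misreading its codon. Proteins that really touch can then appear not to, and the vector's fault becomes a biological finding.

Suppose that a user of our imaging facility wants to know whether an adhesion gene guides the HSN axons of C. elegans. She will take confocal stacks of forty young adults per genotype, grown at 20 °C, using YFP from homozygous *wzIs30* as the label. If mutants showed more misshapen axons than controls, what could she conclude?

She would be assuming that the label leaves its subject alone. When a tool has effects of its own, the result describes tool and subject together. Her transgene corresponds to the plasmid, and could make a gene seem necessary for guidance when its loss merely sensitizes neurons to the label.

She could not yet separate those explanations. Homozygous *wzIs30* itself causes abnormal HSN development in some worms, by an unknown route, and controls need not be equally susceptible. Unlike the stray yeast gene, the label is needed, so we advise halving its dose. Cross homozygous males to otherwise identical nontransgenic hermaphrodites, separately for mutant and control. Image the fluorescent daughters, scoring cell bodies, processes and vulval synapses in both genotypes.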